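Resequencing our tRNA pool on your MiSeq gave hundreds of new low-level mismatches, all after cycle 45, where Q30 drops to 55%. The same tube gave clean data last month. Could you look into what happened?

Those new mismatches are almost certainly sequencing errors, given that they begin where quality collapses and the same tube ran cleanly before. Please don't treat them as modifications or variants. Pinning down the cause will take the run metrics, so send both run IDs and, if you have it, the library's size trace.

My first suspect is low base diversity, made worse by overclustering or too little PhiX. tRNA pools are dominated by a few sequences, so a modest loading change can spoil a previously successful library. High cluster density and a low percentage passing filter compared with last month would support this. The fix is to requantify by qPCR, load about 30% less and include 15 to 20% PhiX.

The second possibility is adapter dimers or short inserts. Once these clusters read through the adapter and run out of template, quality can fall abruptly. The sign would be adapter sequence early in the poor reads, with full-length inserts faring better. Proper trimming may be enough, but a large dimer fraction calls for another size selection.

The third is a reagent or instrument fault. The quickest check is the PhiX error rate by cycle, alongside intensity and tile plots. If PhiX also deteriorates at cycle 45 despite normal density and adequate diversity, particularly if neighboring runs suffered too, we should take it to Illumina and repeat with a fresh kit.

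For now, you can trim adapters and count only bases at Q30 or above, then check whether the extra calls disappear. Cutting reads at cycle 45 is a fallback for rough abundance, although similar tRNAs will be harder to distinguish. For low-level mismatches, use last month's data or a rerun, because filtering may leave some systematic errors.

You shouldn't need to remake the libraries. Keep the tube at −20 °C and let us know how much remains, so that a rerun can start from a freshly denatured dilution.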